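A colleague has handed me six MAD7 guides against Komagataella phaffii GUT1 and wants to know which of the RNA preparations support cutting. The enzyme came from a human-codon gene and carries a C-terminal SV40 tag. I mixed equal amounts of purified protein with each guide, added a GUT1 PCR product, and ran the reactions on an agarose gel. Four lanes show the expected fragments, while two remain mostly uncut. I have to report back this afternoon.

Cutting reflects guide activity only when enough nuclease can reach the DNA. Inside K. phaffii, MAD7 with SV40 usually edits poorly, so I would pair the Set7 localization signal with a validated coding sequence before judging guides there. These reactions, however, contain purified enzyme and naked DNA. There is no nucleus to enter, and codons cannot alter a protein dose that I pipetted myself. I can read the gel normally. I will divide fragment intensity by total lane intensity and report four active preparations and two weak ones under these conditions.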